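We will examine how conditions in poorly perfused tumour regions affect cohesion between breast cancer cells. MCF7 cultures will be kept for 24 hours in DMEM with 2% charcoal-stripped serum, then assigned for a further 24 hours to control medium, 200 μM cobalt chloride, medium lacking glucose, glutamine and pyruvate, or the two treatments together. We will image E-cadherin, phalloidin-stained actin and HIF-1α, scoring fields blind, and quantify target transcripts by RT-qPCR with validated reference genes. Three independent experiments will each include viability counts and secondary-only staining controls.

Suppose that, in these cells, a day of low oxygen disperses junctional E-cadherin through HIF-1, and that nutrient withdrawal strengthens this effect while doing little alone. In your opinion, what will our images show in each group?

My first question is whether cobalt can stand in for low oxygen here. It leaves oxygen available and has effects of its own, including oxidative stress, so it could miss a response that needs true oxygen shortage or loosen junctions through toxicity. But the supposed mechanism runs through HIF-1, which is the part cobalt reproduces well by inhibiting the hydroxylation that marks HIF-1α for destruction. A day at 200 μM is an ordinary, generally tolerated exposure for MCF7. For the metal's other effects to overturn the pattern, they would have to block that pathway or injure much of the culture, and I think both are unlikely.

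I am a little more cautious about the combined group. Removing glucose, glutamine and pyruvate restricts energy and protein synthesis, which could limit HIF-1α accumulation and make some cells round up as they die. However, the premise is that withdrawal strengthens the junctional response, and that need not involve brighter HIF-1α staining. The viability counts should reveal substantial death, and I would judge junctions in attached cells with intact nuclei.

So I expect controls to show compact cobblestone islands, continuous E-cadherin at contacts, cortical actin and little nuclear HIF-1α. Nutrient withdrawal alone should look much the same, perhaps with slightly smaller or fewer cells. Cobalt alone should give clear nuclear HIF-1α, patchier junctional E-cadherin with more cytoplasmic signal, reorganised actin and looser contacts. The combination should show the greatest loss of junctional E-cadherin, the most disrupted cortical actin and the most gaps and separated cells, with nuclear HIF-1α present but not necessarily stronger. HIF targets such as CA9 should rise in both cobalt groups, while E-cadherin transcript need not fall, since the protein can simply relocate.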